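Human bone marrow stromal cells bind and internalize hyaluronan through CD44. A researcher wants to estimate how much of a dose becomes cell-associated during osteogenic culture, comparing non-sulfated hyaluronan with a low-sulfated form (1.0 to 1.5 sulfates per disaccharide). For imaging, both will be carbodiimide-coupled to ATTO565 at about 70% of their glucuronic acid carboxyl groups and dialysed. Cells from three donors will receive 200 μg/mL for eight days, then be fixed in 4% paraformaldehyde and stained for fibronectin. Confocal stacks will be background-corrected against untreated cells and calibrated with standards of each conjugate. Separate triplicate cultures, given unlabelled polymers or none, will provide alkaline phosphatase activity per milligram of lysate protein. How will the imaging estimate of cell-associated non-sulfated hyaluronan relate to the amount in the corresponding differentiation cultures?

The estimate transfers to the differentiation cultures only if labelled and unlabelled hyaluronan behave alike. Carbodiimide coupling converts glucuronic acid carboxylates to amides, and those carboxylates are part of what CD44 recognises. Its binding groove engages roughly three to four consecutive disaccharides. With 70% substitution distributed randomly, the chance that three neighbouring units are all unmodified is about 3%, and for four it is under 1%. Even allowing for some tolerance of modification, few good sites remain, and these are crowded by bulky dyes. The multivalent binding that holds hyaluronan on cells should be largely lost. A label on a few percent of units would be a minor concern, but this loading makes a different polymer.

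The dye also adds considerable hydrophobicity, which could cause aggregation, membrane sticking and nonspecific uptake. Together with fluid-phase endocytosis at 200 μg/mL, this could produce convincing fluorescence and even outweigh the lost binding. Such a signal would not represent native uptake, and any numerical agreement would be accidental. Untreated cells correct only for autofluorescence, while conjugate standards convert brightness to the amount of conjugate without correcting its altered biology.

Fixation adds a smaller bias. Paraformaldehyde crosslinks proteins but anchors hyaluronan poorly, so weakly held surface polymer can wash away during staining, although material in vesicles should be better retained.

The imaging will most likely underestimate the cell-associated non-sulfated hyaluronan in the differentiation cultures, especially the CD44-dependent share, because those cultures receive polymer with intact binding sites. No dependable correction factor exists, and the estimate should not be used to interpret alkaline phosphatase activity per amount bound. The remedy is to label at the reducing end or on roughly 1% of carboxyls, then confirm that excess unlabelled hyaluronan or a blocking CD44 antibody reduces association. A hyaluronan binding-protein assay on the unlabelled cultures, subtracting endogenous hyaluronan in untreated cells, would give an independent check.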